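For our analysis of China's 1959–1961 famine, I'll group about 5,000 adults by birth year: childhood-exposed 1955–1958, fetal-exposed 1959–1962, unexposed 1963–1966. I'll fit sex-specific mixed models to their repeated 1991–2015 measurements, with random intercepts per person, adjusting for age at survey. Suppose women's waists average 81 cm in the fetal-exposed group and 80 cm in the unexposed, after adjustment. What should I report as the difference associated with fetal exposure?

My first thought is that the 1962 births blur the exposure, since those born from about October onward were conceived after 1961. That is roughly a quarter of one birth year out of four, perhaps a tenth of the group given the rebound in births. Such dilution would turn a true 1.1 cm into about 1 cm. Even treating all of 1962 as unexposed would leave a difference of roughly 1.5 cm, so I would keep the grouping and drop that year as a sensitivity check.

I also wonder about calendar time. At any given age, the unexposed women were measured about four years later, while waists were generally increasing. That could hide roughly a centimetre, which matters for a causal estimate, although it leaves the observed association valid as a comparison of cohorts at equal age. I can see whether the fetal group stands above the trend between its two neighbours, remembering that the older one was also exposed.

I would report that fetal-exposed women had an age-adjusted mean waist circumference 1 cm greater than women born in 1963–1966, with the model's 95% confidence interval. I would describe this as an association with exposure defined by birth cohort, without claiming it measures the famine's causal effect.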